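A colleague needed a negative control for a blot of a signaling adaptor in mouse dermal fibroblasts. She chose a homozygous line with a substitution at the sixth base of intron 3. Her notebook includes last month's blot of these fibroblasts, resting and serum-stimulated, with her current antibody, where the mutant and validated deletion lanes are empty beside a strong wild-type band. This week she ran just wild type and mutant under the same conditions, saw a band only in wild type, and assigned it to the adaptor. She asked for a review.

The usual approach is to take an established mutant as the blank and identify the band that disappears. Its weakness, with a splice-site allele, is that the blank may have been established in some other cell type. A change beyond the first two intron bases can leave some normal splicing, and in-frame exon skipping can give nearly full-sized protein. That is why a report needs checking locally. Atchoum mice, for instance, are described as lacking GCN2 in macrophages, although their fibroblasts contain it with or without UV.

Here the check has already been made. Her notebook shows absence in these same fibroblasts, with this antibody, under both conditions and beside a validated deletion. Some splice mutants really do give a blank, and she was right to use this one. She can finish in the ordinary way.

1. Keep the lysis, antibody dilution and stimulation conditions that she has been using.
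2. Confirm that equal amounts of wild-type and mutant protein were loaded on the same membrane, using a total-protein stain or a loading control.
3. Choose an exposure in which the wild-type band is clear and unsaturated.
4. Check that the band runs near the expected size, and assign it to the adaptor on the basis of its absence from the mutant.
5. If she wants to compare resting and stimulated cells, subtract local background and divide each band by its lane's loading signal, then repeat with independent cultures.
6. Record the allele and antibody in the legend, and refer to last month's blot as the validation of the control.

There is no need to repeat this week's work with a deletion lane. That question would reopen if she moved to another cell type or antibody. For the present experiment, her control is suitable and her assignment stands.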